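**Interpreting a lost signal**

Every indirect readout has intermediate steps, and a treatment that disturbs one can seem to change the process being measured.

Importazole, for example, is used to test whether a tagged protein is imported into the nucleus. It can also reduce the total amount of that protein, possibly by hindering plasmid expression. A faint nuclear band therefore overstates the block.

Similarly, L-778,123, which prevents lipid attachment to proteins, keeps maturity markers off the surface of differentiating leukaemia cells. They appear stalled even though the appropriate genes are active. The probable fault lies in transporting the markers.

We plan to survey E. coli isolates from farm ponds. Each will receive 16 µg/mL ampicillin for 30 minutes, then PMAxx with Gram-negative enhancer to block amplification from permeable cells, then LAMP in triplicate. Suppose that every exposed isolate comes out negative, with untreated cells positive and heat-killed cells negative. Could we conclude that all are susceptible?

The intermediate step here, corresponding to expression or transport above, is exclusion of dye by living cells. If treatment weakens it, resistance will vanish from the survey.

That conclusion would therefore be unsafe. After ampicillin, dye with enhancer can silence even resistant E. coli, conceivably because stressed walls admit it. The controls show only that staining works without antibiotic. Evidence comes from few strains, so establish conditions locally:

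1. Record such results as indeterminate.
2. Test known resistant and susceptible strains, with and without drug, under no dye, 25 µM PMAxx, and dye plus 1× enhancer.
3. Select the condition that leaves exposed resistant cells near the live signal and turns susceptible cells negative. Do this per drug, expecting dye alone for ampicillin and dye plus enhancer for tetracycline.
4. Retest the isolates alongside both drug-exposed control strains, and confirm by broth microdilution.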